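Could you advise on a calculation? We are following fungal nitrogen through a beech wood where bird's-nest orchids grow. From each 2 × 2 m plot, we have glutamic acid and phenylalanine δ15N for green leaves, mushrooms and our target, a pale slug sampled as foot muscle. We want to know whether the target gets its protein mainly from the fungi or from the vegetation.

Calculate the ordinary trophic position from each sample's δ15N values: TP = (Glu − Phe + 8.4)/7.6 + 1. This equation misleads when the recipient of fungal nitrogen is a plant, whose phenylalanine becomes strongly enriched and cancels the glutamic acid signal. Your target is an animal, so its phenylalanine stays near the dietary value and the subtraction works. Confirm that leaves come out near 1 and mushrooms around 2–3. Slugs near 2 are then consistent with grazing on vegetation, while slugs about one level above the mushrooms point to fungal feeding.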